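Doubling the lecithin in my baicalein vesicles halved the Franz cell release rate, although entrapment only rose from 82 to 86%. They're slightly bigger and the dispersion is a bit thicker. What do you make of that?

My best bet is that the extra lecithin holds more baicalein in the bilayers, lowering the free concentration that drives diffusion. Entrapment disguises this: going from 82 to 86% cuts free drug from 18 to 14%, already a 22% fall. Simple partitioning would predict about 90% entrapment and nearly half the rate, so a few points of assay error could cover the gap. Viscosity or membrane fouling could also contribute, while a small size change probably matters little.

I'd check in this order:

1. Measure free drug in both undiluted dispersions by ultrafiltration, checking filter recovery first. If it halves, partitioning explains your result, and you can tune the rate through the lipid to drug ratio.
2. Dilute both 50 to 100-fold in receptor medium and follow free drug over time. Similar curves mean the richer vesicles aren't inherently slower, while a persistent gap supports better retention.
3. If the slowdown remains unexplained, stir the donor gently. Faster release implicates donor transport. Separately, run both formulations on a second membrane material of matching pore size, since a membrane can pass drug solution normally yet slow release from lipid-rich vesicles. A changed rate ratio implicates the membrane. Extract the used membranes in ethanol, and reject one that combines slower release, longer lag and more retained drug.

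Baicalein oxidises readily around pH 7.4, so protect it from light, add about 0.1% ascorbic acid, recheck the pH and confirm total recovery at the end.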